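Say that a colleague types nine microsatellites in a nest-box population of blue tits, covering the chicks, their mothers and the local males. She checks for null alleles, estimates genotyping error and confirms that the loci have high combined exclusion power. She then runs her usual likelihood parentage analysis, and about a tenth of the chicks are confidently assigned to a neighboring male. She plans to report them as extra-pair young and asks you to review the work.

Her analysis supports the report. Nine microsatellites would deserve further scrutiny if they were being used to sort animals into two species and their hybrids. In that task a small panel can give pure individuals a hybrid label, suggesting interbreeding that is not taking place.

Here every bird is a blue tit, and the question is which male sired which chick. She compares each chick's alleles with its mother's, identifies what the father must have contributed, and weighs the candidate males against that contribution. No step estimates ancestry from a second species.

What matters for this job is whether the loci discriminate among fathers and whether scoring problems could produce mismatches. Her exclusion calculation, null-allele screen and error estimate already address those points, and the assignments meet her confidence criterion.

She should describe those routine methods, give the proportion of chicks and of broods with extra-pair paternity, and report the neighboring males as the sires, just as she planned.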